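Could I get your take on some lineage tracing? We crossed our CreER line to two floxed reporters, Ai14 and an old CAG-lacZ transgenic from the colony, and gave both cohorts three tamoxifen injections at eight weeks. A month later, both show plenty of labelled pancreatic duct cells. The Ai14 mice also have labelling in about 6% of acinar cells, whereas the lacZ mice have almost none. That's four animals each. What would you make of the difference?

My best bet is that your CreER is weakly active in acinar cells and only Ai14 reveals it. Ai14 recombines very readily and is bright, while older reporters often need more Cre. I wouldn't read the 6% as evidence that ducts make acinar cells.

Next, the lacZ transgene may be silenced or poorly detected in acini, which good duct staining doesn't exclude. Test it with a germline or acinar Cre. If acini still don't stain, that cohort's negative result tells you nothing. Ai14 can also recombine without tamoxifen, accumulating labelled cells from development onwards.

The quickest way to sort this out is to examine CreER;Ai14 mice given oil alone, alongside mice taken about three days after the last injection and at one month, with three or four per group. Acinar labelling with oil means leak. Labelling that appears straight after tamoxifen means direct recombination. A continuing rise would be more interesting, but tamoxifen can linger for weeks after high doses, so you'd need a later point, say three months.

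In the sections you already have, co-stain for amylase and CK19 and look at the distribution. Scattered single acinar cells favour direct labelling, whereas clusters adjoining labelled ducts would deserve follow-up. For cleaner tracing, try a single lower dose or the less sensitive Rosa26-YFP reporter, accepting fewer labelled ducts.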